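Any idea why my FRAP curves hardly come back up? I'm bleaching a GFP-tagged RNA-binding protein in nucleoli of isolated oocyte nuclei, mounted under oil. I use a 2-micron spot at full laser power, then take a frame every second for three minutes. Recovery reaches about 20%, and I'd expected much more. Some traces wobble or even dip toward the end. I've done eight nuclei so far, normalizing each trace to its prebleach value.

My first suspect is movement. Nucleoli drift and sink in oil-isolated nuclei, and wobbles or late dips suggest that your measuring spot is losing its target. Prebleach normalization also leaves fading uncorrected. Replay the movies and plot an unbleached nucleolus alongside each trace.

1. If nucleoli shift or change focus, let the mount settle for ten minutes, use a spacer that gently holds the nucleus, and register the images. Short z-stacks help with focus drift.

2. If the unbleached nucleolus fades steadily, lower the imaging power and take frames every five to ten seconds after the first few. Subtract background, divide by that reference, and scale prebleach to one and the first postbleach frame to zero.

3. If the whole bleached nucleolus goes dark, you have removed much of the local pool, and refilling from the nucleoplasm can be slow. Choose larger nucleoli and shorten the bleach to remove 50 to 70% of the signal, which also limits photodamage.

4. If corrected curves are still low, exchange may really be slow, as is plausible for an RNA-bound protein. Follow recovery for 15 to 20 minutes in freshly isolated nuclei before calling anything immobile.

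Run GFP-NPM1 as a mobile control. If it recovers well in the same setup and yours doesn't, I'd believe the result. Your existing movies may be salvageable with tracking and correction.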